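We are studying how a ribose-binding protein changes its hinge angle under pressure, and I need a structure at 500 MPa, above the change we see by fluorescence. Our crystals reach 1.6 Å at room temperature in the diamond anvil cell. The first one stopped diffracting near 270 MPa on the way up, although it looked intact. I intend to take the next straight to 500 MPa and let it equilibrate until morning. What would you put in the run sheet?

Move the overnight wait down to about 180 MPa, and stay there for 12–16 hours before going any higher. That is two-thirds of the pressure at which your crystal failed, which is a better guide than fluorescence because crystal contacts shift the transition.

Going straight up probably leaves neighboring molecules with different hinge angles, whereas an orderly change across the lattice seems to need time. Once order is lost, a night at 500 MPa may restore nothing.

Your run sheet should read as follows.

1. Stabilize a new crystal in the pressure medium, and collect an ambient reference in that medium too.
2. Confirm that cell volume is still falling linearly at 180 MPa. Otherwise, choose a lower pressure.
3. Complete the hold even if the reflections weaken.
4. Read the pressure again, then add roughly 50 MPa every 5–10 minutes.
5. Collect at 500 MPa once pressure and cell are steady, and check the volume plot for a break in either direction.

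The evidence is thin and these numbers are starting guesses. If the crystal fails, change the holding pressure or extend the wait with another.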